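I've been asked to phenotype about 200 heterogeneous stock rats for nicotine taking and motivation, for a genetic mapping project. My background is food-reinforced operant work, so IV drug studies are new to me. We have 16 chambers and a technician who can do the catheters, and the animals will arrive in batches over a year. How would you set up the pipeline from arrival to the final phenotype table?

Run about seven batches of 32, in two daily shifts, balancing sex and family. Pilot with spare rats first, then freeze the protocol.

Allow two weeks to acclimate, microchip, bank DNA tissue, catheterize at a fixed age and allow a week's recovery. Skip food pretraining, which contaminates nicotine responding. Use 0.03 mg/kg per infusion (free base, pH 7.4), a cue light and a 20-second timeout in two-hour sessions: ten at FR1, three at FR2, five at FR5, then two progressive ratio tests. Flush daily with heparinized saline and verify patency with propofol.

Advance everyone and exclude only for patency, health or equipment failures, because low takers are genetically informative. Tabulate each rat's intake, active and inactive responses, breakpoint, sex, batch and chamber. Talk to your geneticist now, since 200 rats is underpowered for mapping unless pooled.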